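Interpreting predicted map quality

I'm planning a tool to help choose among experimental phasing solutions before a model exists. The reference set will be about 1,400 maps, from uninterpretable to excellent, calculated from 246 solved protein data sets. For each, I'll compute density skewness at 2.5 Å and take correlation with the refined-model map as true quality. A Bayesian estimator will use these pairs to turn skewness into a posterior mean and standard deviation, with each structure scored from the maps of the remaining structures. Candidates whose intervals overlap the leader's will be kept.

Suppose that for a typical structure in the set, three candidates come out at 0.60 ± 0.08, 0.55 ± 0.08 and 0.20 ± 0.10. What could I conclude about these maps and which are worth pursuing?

The first thing I'd weigh is whether those error bars reflect real errors. Your 1,400 maps amount to five or six per structure, so the independent sample is nearer 246. Even so, roughly dozens of structures should inform each broad quality range, putting the uncertainty in the calibration curve at around 0.01–0.02, well below 0.08. Leaving out the whole structure prevents its sibling maps from leaking the answer, and the posterior width comes from observed scatter between skewness and true quality. For a typical structure, it should be about right. You can confirm that from your held-out predictions, about two thirds of which should fall within one standard deviation.

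Now compare the gaps with that uncertainty. Treating errors as independent, the top two differ by 0.05 ± 0.11, giving the leader roughly a two-in-three chance of being better. The leader exceeds the third by 0.40 ± 0.13, about three standard deviations. The errors would have to be more than twice those reported for their one-standard-deviation intervals to touch. Errors shared by maps of the same crystal would partly cancel, making the ranking somewhat firmer.

Skewness also loses discrimination among very poor maps, where it sits near zero and the prior matters more. That makes it hard to tell a correlation of 0.1 from 0.25, but it is unlikely to conceal one of 0.6 in a typical structure.

You can conclude that the first two probably contain substantial correct structure, with correlations around 0.5–0.7 and no clear winner, while the third is probably uninterpretable. Take the 0.60 and 0.55 candidates into density modification and trial model building, let those results separate them, and set the 0.20 candidate aside. Your overlap rule gives that same choice with intervals of either one or two standard deviations.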